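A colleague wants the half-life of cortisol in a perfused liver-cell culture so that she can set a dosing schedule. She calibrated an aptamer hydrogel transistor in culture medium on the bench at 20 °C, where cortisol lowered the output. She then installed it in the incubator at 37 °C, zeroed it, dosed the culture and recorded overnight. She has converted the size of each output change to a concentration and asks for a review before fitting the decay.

The calibration was made 17 degrees below the recording. Cortisol is uncharged, so the transistor senses it through the DNA layer compacting or extending on binding. Warming alters the unbound aptamer's shape, which can shrink, abolish or invert the response while cortisol still binds. Zeroing corrects none of this, and taking magnitudes hides an inversion. Because the conversion is nonlinear, wrong parameters distort the half-life too.

She should recalibrate the same device in cell-free medium at 37 °C. After the baseline settles, she should add ascending standards for about 15 minutes each, in triplicate, with a nonbinding-strand control. Fitting the signed change to S = Smax·c/(K + c) gives the plateau Smax and apparent dissociation constant K.

If the response is reproducible and the device has remained stable, she can reconvert unsaturated readings with c = K·S/(Smax − S). For first-order loss, ln c against time has slope −k, and the half-life is 0.693/k.

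If the warm calibration is flat, the recording cannot support a dosing schedule. She should screen other aptamers across temperatures and repeat the run with one that responds at 37 °C.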